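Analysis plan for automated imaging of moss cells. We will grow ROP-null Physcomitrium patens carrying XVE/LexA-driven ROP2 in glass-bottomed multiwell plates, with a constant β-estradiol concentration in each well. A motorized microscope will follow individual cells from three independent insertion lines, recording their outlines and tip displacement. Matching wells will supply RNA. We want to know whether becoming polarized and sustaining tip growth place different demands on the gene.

Each line will occupy replicate wells at 0, 0.02, 0.2, 0.4 and 0.9 nM and at 1 µM. Wild type will receive solvent or 1 µM.

This allocation matters more than imaging frequency. Continuous ROP2 induction can take moss from partial polarity to almost normal growth before the dose reaches 1 nM, and a twofold increase can bring a new state. Conventional tenfold dilutions could therefore put both events in the same well. The micromolar wells are there because certain lines require that much for their highest expression.

We will analyse insertions separately, defining each threshold as the lowest dose at which the behaviour exceeds its uninduced frequency. Images will determine these calls, since visibly different cells can give RT-qPCR signals that all lie near the detection limit.

Before describing any response as saturated or absent, we will compare growth and transcripts at the two highest doses. A gain at 1 µM will trigger a titration from 1 nM to 1 µM. Where adjacent low doses differ, we will try intervening concentrations, then report the behaviours in dose order.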